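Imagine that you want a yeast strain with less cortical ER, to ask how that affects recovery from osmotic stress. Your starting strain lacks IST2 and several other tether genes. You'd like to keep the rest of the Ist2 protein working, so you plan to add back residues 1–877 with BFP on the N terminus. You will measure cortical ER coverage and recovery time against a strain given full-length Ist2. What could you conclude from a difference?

A quick write-up would say that only tethering was removed, and that could be wrong. In ist2Δ cells, this tagged truncation can mislocalize and look aggregated. You could see less cortical ER and slower recovery while having lost the very protein you meant to keep. Not every lab sees the same thing, so you have to look at yours.

First, use the native promoter and a low-copy plasmid, but don't assume that modest expression prevents the trouble. Alongside the truncation, build one ending in a CAAX prenylation motif. This unrelated lipid anchor restores normal localization, which tells us that the mislocalization comes from losing C-terminal attachment. It also reattaches the tail to the plasma membrane, so it is a control and cannot be your untethered strain.

Second, image several transformants beside full-length Ist2, with an ER marker. You want an even signal throughout the ER, including the ring around the nucleus. If you get that, confirm that the protein is intact and recruits Osh6, the lipid transporter that binds its tail. If you cannot image it, don't build the project on it.

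Third, redesign anything clumped, faint or in the wrong place. Begin with another tag or cut point. If Osh6 binding is all you need to keep, you could graft residues 704–761 onto another ER protein at several positions. These ideas are untested, so each goes back under the microscope.

Fourth, assess recruitment and function separately, with the Δ736–743 binding mutant as your negative control. For function, preculture ist2Δ psd1Δ cells carrying the construct with 2 mM ethanolamine, then test growth without it.

Once you have an intact protein that is spread through the ER and recruits Osh6, go on to measure cortical coverage and stress recovery with that construct.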